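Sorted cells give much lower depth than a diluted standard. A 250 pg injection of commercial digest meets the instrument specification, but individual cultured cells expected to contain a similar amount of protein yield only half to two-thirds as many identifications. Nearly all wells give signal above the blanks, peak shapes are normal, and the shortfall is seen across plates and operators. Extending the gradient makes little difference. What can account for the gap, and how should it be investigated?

The likeliest explanation is that less peptide reaches the column from a cell. A commercial digest bypasses lysis, digestion and most surface losses, so half to two-thirds of its depth is common. The consistency, normal peaks and lack of benefit from longer gradients all fit limited input.

1. Preparation losses come first, because protein adsorbs to wells and tips. Use low-bind plates, about 1 µL volumes and 0.02 to 0.05% DDM, prevent drying, and inject directly from the well.
2. The cells may contain less protein than assumed. Content varies with line, size and growth state, and sorting gates can favour small cells. Assay a counted, washed pellet and match the standard to that amount.
3. Lysis or digestion may be incomplete. Depleted nuclear and membrane proteins suggest poor extraction, so try freezing and thawing, then ten minutes at 70 °C, sealed, before adding enzyme. For excess missed cleavages, try 1 to 5 ng of fresh trypsin/Lys-C for two hours at 37 °C.
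4. The comparison may favour the standard. It may come from another cell line or match the library better. Remove fixed carbamidomethylation if the cells were not alkylated, and search the groups separately with matching between runs off.
5. Skipping reduction can cost you cysteine peptides, a smaller part of the gap. If they're still missing with the search corrected, try about 1 mM DTT in the digestion mix, without alkylation, and acidify promptly after digestion to limit reoxidation. This may not help in every lab, so compare cysteine and total identifications with and without DTT on one plate.

Start by injecting 50, 100, 150 and 250 pg of standard and plotting identifications against summed peptide signal, excluding enzyme and contaminants. Cells falling on that curve simply deliver less peptide, while cells below it suggest digestion, background or search problems.

Then compare about six wells each of a bulk digest of your own cells diluted to one cell equivalent, the same lysate diluted before digestion in the well, and sorted cells. A gap between commercial and bulk digests mainly reflects protein content or cell type. A drop with in-well digestion indicates processing losses, and a further drop with cells implicates lysis or sorting.

If little improves and quantification is reproducible, proceed, using your own digest as the benchmark.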